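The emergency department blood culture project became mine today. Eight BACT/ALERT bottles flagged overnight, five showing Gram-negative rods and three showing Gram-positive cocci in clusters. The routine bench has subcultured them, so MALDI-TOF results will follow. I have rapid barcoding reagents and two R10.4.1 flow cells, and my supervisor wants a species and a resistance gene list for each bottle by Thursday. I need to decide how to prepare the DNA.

A bottle flags because a few organisms have grown into an enormous population. The broth still looks like blood, but I should expect only about 30–40% of its sequence to be human.

That changes my instinct to get rid of the patient's cells. Calling the human share h, removing all of it raises microbial yield by 1/(1−h), which comes to around 1.6. Depletion can also give low-purity DNA that makes pores die soon after loading, probably through carryover, although the cause is unproven. So modest a gain doesn't justify gambling one of my two flow cells.

Today, then, I'll draw 1–1.5 mL per bottle and begin the standard QIAamp BiOstic Bacteremia protocol immediately, alongside a negative control. The kit's pelleting, bead beating and inhibitor removal all stay. Nothing goes before them, not even a gentle spin to clear blood cells.

Next I'll quantify by fluorescence and take both absorbance ratios, remembering that unusable DNA can look fine at A260/280. I want at least 1.8 there and at least 2.2 for A260/230. Missing either means a 1.8× AMPure XP cleanup and a second reading. A tube that still misses stays out, since it could spoil the other seven.

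I'll barcode 200 ng from each, run without adaptive sampling, and keep an eye on active pores. Human reads get removed by alignment afterward.

Species should emerge in about an hour, and I'll check them against MALDI-TOF. Gene lists need 25× depth, meaning organism bases divided by genome length. That suggests about 8 hours if the cocci are staphylococci and up to 20 if the rods are Enterobacterales. Phenotypic testing continues regardless.

The case against depletion isn't airtight, so I'll calculate our own h. If it really restricts depth, I can split later broths, sequence treated and untreated halves on different flow cells, and judge by hourly microbial output.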